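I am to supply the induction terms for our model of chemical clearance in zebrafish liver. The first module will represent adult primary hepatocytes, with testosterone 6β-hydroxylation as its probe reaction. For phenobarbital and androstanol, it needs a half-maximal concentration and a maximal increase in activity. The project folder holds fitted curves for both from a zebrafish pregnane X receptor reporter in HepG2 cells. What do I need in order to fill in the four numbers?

These fits describe a reporter in human cells, whereas my module describes enzyme activity in fish hepatocytes. Their midpoints will serve as rough starting values, but their heights will not. Phenobarbital has the lower reporter maximum and yet reaches about twice androstanol's hydroxylation in hepatocytes. No shared scaling factor could repair that, since it would leave the order unchanged.

So I need my own maxima. I will plate 500,000 hepatocytes per well on Matrigel (1:47) in 24-well plates and dose for 48 hours at 26°C, alongside vehicle and viability controls. Androstanol will be spaced around 20 μM, up to about 200 μM. Phenobarbital must go to about 3 mM, as it is only halfway up near 0.9 mM.

For each compound I will fit activity = baseline + Emax × C / (EC50 + C), where C is the concentration, Emax is the maximal increase and EC50 is the half-maximal concentration. The reporter will guide my dose spacing, and the hepatocyte fits will go into the model.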